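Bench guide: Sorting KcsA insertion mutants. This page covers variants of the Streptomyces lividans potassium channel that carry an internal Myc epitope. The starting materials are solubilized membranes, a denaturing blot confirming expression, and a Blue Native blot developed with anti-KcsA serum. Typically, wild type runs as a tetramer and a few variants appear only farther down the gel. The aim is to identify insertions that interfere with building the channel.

Use two antibodies and an activity assay before classifying any variant as defective.

1. Develop matched native blots from one preparation with anti-KcsA and anti-Myc, beside untagged and active tagged controls. Even polyclonal serum may reveal small species yet miss a mutant's tetramer.
2. Accept a specific tetramer band from either as evidence of some assembly, although partial defects remain possible.
3. Measure potassium conductance in bilayers against an empty-vector preparation, because tetramers can elude anti-Myc as well.
4. Require exclusively smaller forms with both probes, plus correspondingly altered activity, before reporting poor assembly or stability. Otherwise you risk discarding working channels.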